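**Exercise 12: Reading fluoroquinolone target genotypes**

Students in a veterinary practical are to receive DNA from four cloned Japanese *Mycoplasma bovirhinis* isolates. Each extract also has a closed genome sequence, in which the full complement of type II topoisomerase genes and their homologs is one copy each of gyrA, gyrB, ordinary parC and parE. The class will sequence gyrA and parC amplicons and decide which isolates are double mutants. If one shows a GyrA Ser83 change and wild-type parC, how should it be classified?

The gene inventory shows that each isolate has just one gene of the parC family. That matters because most Japanese field isolates of this species carry a divergent homolog, parC′, and about half of the double mutants have their Ser80 change only in that gene. In such isolates, an ordinary parC read leaves a relevant site unexamined. These four extracts have closed genomes with no such homolog, so the parC amplicon covers the only Ser80 site there is. The standard two-gene procedure answers the question.

1. For each extract, set up one reaction for the resistance-determining region of gyrA and another for that of parC, each with its specific primer pair. Include DNA from the type strain PG43T as the positive control and water as the negative control.

2. Amplify with PrimeSTAR GXL for 35 cycles of 98°C for 10 s, 60°C for 15 s and 68°C for 60 s/kb.

3. Run a little of each reaction on an agarose gel. Look for one band of the expected size from each template and an empty water lane.

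4. Purify the products and sequence them with the primers used for amplification.

5. Trim the poor ends of the reads and translate them with the mycoplasma genetic code. Align the translations to the type strain proteins.

6. Record the residues at GyrA 141 and ParC 87. By convention these are reported under their *E. coli* numbers, Ser83 and Ser80.

7. Classify an isolate as a double mutant when both residues are substituted, as a single mutant when one is, and as wild type at these sites when neither is.

The isolate with a GyrA Ser83 change and wild-type parC should be entered on the worksheet as a GyrA single mutant.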